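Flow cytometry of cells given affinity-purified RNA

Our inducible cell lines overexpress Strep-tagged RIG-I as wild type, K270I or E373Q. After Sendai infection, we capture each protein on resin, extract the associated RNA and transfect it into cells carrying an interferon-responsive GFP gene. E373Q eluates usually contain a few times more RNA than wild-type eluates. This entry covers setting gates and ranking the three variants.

1. Set gates using RNA from infected-cell purifications of an unrelated protein and an RNA-binding mutant. E373Q samples will probably resemble these negatives. Lacking hydrolysis, the protein seems to be occupied by host RNA instead of viral RNA, so dividing the wild-type response by the yield ratio greatly overpredicts GFP.
2. Expect K270I samples to resemble wild type. Defective ATP binding prevents signaling but preserves recovery of stimulatory RNA.
3. Transfect equal masses and include serial wild-type dilutions, because the percentage of positive cells saturates. Convert each background-corrected response to an equivalent wild-type mass, then divide by the dose.
4. Multiply this value by RNA yield per protein relative to wild type. Simple dilution gives about one, and lost ligand gives much less. Record negative samples as upper bounds.
5. Verify the explanation, which rests on indirect evidence. Check 28S enrichment for ribosome trapping, viral RNA in lysates and eluates for infection and capture, and mixed samples for reporter inhibition.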